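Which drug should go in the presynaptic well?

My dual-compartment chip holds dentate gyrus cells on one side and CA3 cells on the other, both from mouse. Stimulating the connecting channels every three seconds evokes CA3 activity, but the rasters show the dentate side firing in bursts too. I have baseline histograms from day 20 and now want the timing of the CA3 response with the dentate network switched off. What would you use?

Most people would reach for 1 µM tetrodotoxin and rely on counterflow to confine it. Unfortunately, that can leave only around a tenth of your evoked responses. The likely explanation is sodium channel block in the very axons you are pulsing, which CA3's spontaneous firing would not reveal.

Treat the dentate well with CPP and CNQX at 50 µM apiece instead. Backward-traveling spikes then cannot recruit a glutamate-driven burst, while forward conduction survives modest seepage.

Set the CA3 fluid level roughly 2 mm higher, skip the first 20 minutes, and replay your baseline protocol. Include a drug-free exchange as a control. Build histograms for both wells and total the spikes between 10 and 300 ms. Dentate network responses should drop out, though isolated intrinsic or antidromic spikes may remain. CA3 should keep responding, and if it doesn't, suspect antagonist crossover.

The peak may come a little sooner, and it includes recurrent firing, so don't report it as a monosynaptic latency. This hasn't been widely validated, so check both wells on every chip.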